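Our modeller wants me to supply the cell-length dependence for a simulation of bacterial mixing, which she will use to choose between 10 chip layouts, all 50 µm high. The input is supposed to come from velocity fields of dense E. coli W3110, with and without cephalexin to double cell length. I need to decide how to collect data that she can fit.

Above all, I must establish that both suspensions stay dispersed before anything is fitted. Cephalexin can drive substantial extra clumping in wild-type W3110. Her model would absorb that into its length parameter and carry the error into every layout.

I'll make both lengths from Δflu, which lacks the adhesin Antigen 43. It has a record of working here, though how much it reduces clumping under the drug hasn't been measured against the parent. After matching washes, I'll examine both samples at our highest volume fraction for as long as a recording lasts. I'm looking for cells that remain stuck together as the flow rearranges, which can happen even when swimming is normal. If I find them, I'll try debris removal or another way to elongate, then check again.

I'll collect velocities at equal volume fractions in 50 µm channels, where 4 µm cells give weaker collective motion than 2 µm cells. That difference vanishes in 8 µm channels, so height belongs with the data. I'll send her only dispersed pairs, labelled for this strain, height and length range.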